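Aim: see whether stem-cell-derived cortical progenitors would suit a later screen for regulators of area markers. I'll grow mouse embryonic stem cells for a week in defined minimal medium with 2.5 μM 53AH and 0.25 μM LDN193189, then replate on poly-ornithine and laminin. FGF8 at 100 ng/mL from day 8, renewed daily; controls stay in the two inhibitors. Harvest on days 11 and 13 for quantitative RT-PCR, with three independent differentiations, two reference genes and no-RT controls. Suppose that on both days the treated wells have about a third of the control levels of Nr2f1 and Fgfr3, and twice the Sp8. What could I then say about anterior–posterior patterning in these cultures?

Let's draw the cortical gradients first. Sp8 is high anteriorly, Nr2f1 and Fgfr3 are high posteriorly, and anterior FGF8 raises the first while repressing the others. All three markers move as we would predict, on both days.

Could we have made midbrain or hindbrain instead? FGF8 can encourage those fates, but mainly in early or already caudalised neuroectoderm. We have given it only after a week of Wnt and BMP inhibition, which strongly favours telencephalon. To explain a two-thirds fall by conversion alone, we would need to switch most of the culture, and that is unlikely this late. Selective growth of an anterior-like subpopulation could contribute, and bulk RNA can't separate that from changes within cells, but a response within three days fits direct regulation well.

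We can therefore say that the cultures respond to FGF8 with a sustained shift toward an anterior cortical expression profile, making them a reasonable basis for the screen, with FGF8 as its positive control. We haven't shown a spatial axis or mature area identities. Running Foxg1, Pax6 and Emx1 on the same cDNA, with En1 and Nkx2-1 for caudal and ventral fates, would document the cortical identity we expect.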